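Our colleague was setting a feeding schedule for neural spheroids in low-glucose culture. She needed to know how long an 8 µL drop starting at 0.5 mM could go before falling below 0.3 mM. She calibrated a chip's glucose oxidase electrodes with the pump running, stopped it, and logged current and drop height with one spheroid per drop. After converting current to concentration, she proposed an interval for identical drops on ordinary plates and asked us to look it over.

First establish how much of the current comes from leftover hydrogen peroxide. The electrodes detect glucose through this product, and with the pump off it can persist for hours. A drop may therefore seem well supplied long after it has crossed her threshold.

Put an enzyme-free, hydrogel-coated electrode in every drop and include tissue-free drops, using her intended volume, concentration and duration. Some setups show little interference. If the enzyme-free current stays small and the blanks read correctly after allowing for evaporation, direct conversion is reasonable. If not, treat peroxide as a second species, as follows.

1. Calibrate before and after each run, because peroxide damages the enzyme. Record until the slow decay is evident, usually for hours.

2. Stop the flow on a solution of peroxide alone and fit its decay to obtain the clearance constant kP.

3. Convert drop heights to volumes and fit V(t) = V0 − Et, where E is the evaporation rate. Correct the background-subtracted current with y = I·V/V0.

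4. Describe the glucose amount by dg/dt = −kg and the peroxide amount by dp/dt = kE·g − kP·p. With y proportional to p, fit y = a·exp(−kP·t) + c·exp(−kt), using the measured kP to tell the exponents apart.

5. Estimate the enzyme constant for a thin coating as kE ≈ S/(F·V0), with calibration slope S and Faraday's constant F. The spheroid's constant is kS = k − kE.

6. Her plates have no sensors, so predict their glucose with C(t) = C0·exp(−kS·t)·V0/V(t), using the plates' own evaporation. If that is negligible, she must feed by t = ln(0.5/0.3)/kS.

Check that kP agrees among similar drops. The model assumes good mixing, a linear sensor and first-order uptake, and it ignores peroxide removal by cells. Support for it is limited, so she should harvest plate drops at the proposed feeding time and assay their glucose before adopting the schedule.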